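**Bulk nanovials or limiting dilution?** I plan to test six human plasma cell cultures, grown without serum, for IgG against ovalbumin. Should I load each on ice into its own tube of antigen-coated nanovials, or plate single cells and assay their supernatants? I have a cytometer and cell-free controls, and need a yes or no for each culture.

**Best answer:** Bulk loading puts many sources in one liquid with many traps. A product that drifts and then sticks can mark places where it was never made, so some of your bright nanovials may well hold cells that contributed nothing.

That matters when scoring individual cells. For that job, you add about 25 µg/mL soluble anti-IgG before loading, even on ice, rinse it out before warming, and capture for only about 30 minutes to keep secretion levels distinguishable.

Your verdict, however, applies to a whole tube. Any ovalbumin-binding IgG in it came from that culture, whichever nanovial caught it, so wandering antibody cannot turn a negative culture positive. Choose the nanovials and load on ice without blocker. Strain, warm, stain and compare each tube with your cell-free controls.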